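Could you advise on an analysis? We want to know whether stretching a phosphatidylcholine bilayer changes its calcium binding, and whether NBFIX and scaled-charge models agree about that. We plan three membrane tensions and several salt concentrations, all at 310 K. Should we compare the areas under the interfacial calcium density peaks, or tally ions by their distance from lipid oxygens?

Ask what else could be inside those peaks. A peak area assigns everything in a zone to the structure occupying it, and whenever loose material shares the zone, association comes out too high. Parasite surveys meet this when they run PCR on whole tsetse flies: parasites swallowed in a recent meal register just like an established infection.

For you, the passengers are fully hydrated ions lying as deep as the coordinated ones. NBFIX adds repulsion at just the short range that separates those states. On ordinary phosphatidylcholine bilayers it binds far less calcium than charge scaling, even when the profiles are similar. Peak areas could therefore suggest an agreement that isn't there. How tension changes the gap is something your runs must establish.

Use the distance tally. Count every ion within 0.325 nm of any phosphate or carbonyl oxygen, only once even if it bridges lipids. Confirm that cutoff against the first minimum of each model's calcium–oxygen radial distribution function. Then plot bound ions per lipid against bulk concentration, measured in the most distant water, for each tension. For membranes containing phosphatidylserine, select the carboxylate oxygens as well, and don't presume that NBFIX will still be the weaker binder.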